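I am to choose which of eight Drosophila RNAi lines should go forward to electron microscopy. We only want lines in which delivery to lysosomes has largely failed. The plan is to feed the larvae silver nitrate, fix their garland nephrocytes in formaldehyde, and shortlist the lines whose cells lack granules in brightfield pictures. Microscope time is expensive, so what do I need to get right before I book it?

My shortlist depends on what an empty-looking cell means. In these fixed cells, silver inclusions can be merely yellowish, so with untreated slides I might take pale granules for missing ones. After a short dose of UV, normal cells have distinct brown granules, while severely defective cells such as vps8 mutants have almost none. That is the comparison I want, and it matters most that every line gets an identical dose.

I'll rear the lines, a normal control and vps8 from the egg on 20 g yeast in 35 ml of 1.5% agar with 0.005% AgNO3, alongside larvae on silver-free food. At the wandering third instar I'll dissect in PBS, then fix for 30 minutes at room temperature in 4% formaldehyde in PBS.

Spare normal cells from both diets come first. I'll photograph them unexposed and after 10 and 20 seconds of total UV. I can attribute browning to silver only if the silver-free cells develop no brown granules. Should the inclusions be dark already and stay unchanged, plain brightfield will do.

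Otherwise, I'll locate each sample by transmitted light, since hunting under the DAPI channel would dose them unevenly. Each then gets 10 seconds from the 100 W mercury lamp through the Zeiss 49 DAPI set, with the optics unchanged. That includes the silver-free cells and especially the ones that look blank. I'll take brightfield images at several depths with the 40x/0.75 objective, hold the camera settings constant, and focus-stack them.

It is tempting to rank all eight by shade, but darkness hasn't been shown to track silver content or pick up mild defects. I'll book electron microscopy for the lines that still have almost no granules after exposure, when the normal control has plenty.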